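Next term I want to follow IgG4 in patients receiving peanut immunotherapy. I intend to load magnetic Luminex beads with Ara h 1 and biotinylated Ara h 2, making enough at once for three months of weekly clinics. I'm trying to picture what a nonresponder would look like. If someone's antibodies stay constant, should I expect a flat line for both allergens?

Most people would keep the beads in the fridge and level out the plates with one control factor. I can't assume that would give flat lines. With HIV and SIV antigens, weeks at 4°C can send different signals in opposite directions, especially for biotinylated ones, and a single factor can't fix that. If my allergens behave similarly, a nonresponder could appear to respond.

Those viral antigen beads survive freezing and one thaw, so I'll try that first, checking that it suits peanut proteins. Right after coupling, I'll block and suspend in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, then divide the beads between the fridge and one-use tubes at −80°C.

At 24 hours, both get a shared plate with freshly thawed control serum titrated in triplicate. A difference larger than my replicate spread would suggest freezing injury. At four to six weeks I'll do it again, adding newly coupled beads to locate any shift.

If all three match, the fridge is adequate for that long. If the frozen tubes hold up better, I'll run the clinics on those.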